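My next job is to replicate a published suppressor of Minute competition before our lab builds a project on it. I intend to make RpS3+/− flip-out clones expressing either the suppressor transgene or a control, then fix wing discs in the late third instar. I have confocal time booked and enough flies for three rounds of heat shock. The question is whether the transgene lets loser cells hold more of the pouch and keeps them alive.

The usual approach is to pick whichever larvae are crawling up the vial and average their discs by genotype, but that leaves the sex ratio to chance. Minute cells cover less of the pouch in males, and with these clones the sexes can barely overlap. A female-rich transgene sample could give me a convincing replication with an inert transgene. A male-rich one could hide real suppression.

So the most important work comes before dissection.

First, I'll heat-shock both genotypes together and collect about 15 males and 15 females of each, taking both sexes from the same vial. I can recognise males by their large, clear gonads. The four groups will stay in separate labelled tubes.

Second, I'll stain for cleaved Dcp-1 at 1:2500 and image the whole pouch in 1 µm Z-steps.

Third, I'll calculate coverage as loser area divided by pouch area and plot males beside females for each genotype. Then I'll compare transgene with control among females, and again among males. If the sexes differ, my first move will be to keep those analyses separate or continue with just one sex.

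Fourth, I'll score the fraction of loser cells that are apoptotic within 8 µm of the clone border, about two cell diameters. Blocking apoptosis can reduce death without enlarging the clones, so area alone could miss a rescue. Border death in late third-instar clones of this kind shows no detectable sex difference, and the male shortfall probably comes from slower growth relative to wild-type neighbours. I'll describe it simply as lower coverage.

Finally, every round gets its own same-sex controls, because coverage shifts between batches even within one sex.

I'll call the coverage effect replicated if it holds against those controls, and report protection from death as a separate result.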